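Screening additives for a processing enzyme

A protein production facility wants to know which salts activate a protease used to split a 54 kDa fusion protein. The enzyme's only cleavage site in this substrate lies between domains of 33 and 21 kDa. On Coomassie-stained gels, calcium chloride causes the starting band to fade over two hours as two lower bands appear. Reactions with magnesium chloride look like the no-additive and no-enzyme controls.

Band patterns like these arise because cleavage turns one polypeptide into shorter ones that migrate faster. The starting band measures uncut substrate as long as the products move clear of it.

That condition can fail when a protease clips a few kilodaltons from a disordered tail. The shortened protein then merges with its parent, and detecting the cut calls for a dye at the tail's tip. Here, however, the only site yields pieces of 33 and 21 kDa. Both stain readily and run far from 54 kDa, so every cut removes material from the starting band. The existing gels are suitable, and no relabeling is needed.

Measure the 54 kDa band within the stain's linear range, subtract background, and divide by the time-zero value. Confirm that both products increase as it decreases. For the calcium series, fit F(t) = P + (1 − P)exp(−kt), where P is the plateau, and report the initial rate k(1 − P). Conclude that calcium activates the enzyme and that magnesium gives no detectable activation under these conditions.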